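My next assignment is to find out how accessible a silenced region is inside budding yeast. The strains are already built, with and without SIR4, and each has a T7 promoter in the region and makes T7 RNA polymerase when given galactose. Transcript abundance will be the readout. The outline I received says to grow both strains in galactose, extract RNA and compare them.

I see the appeal of that outline, since it sidesteps induction kinetics. But the answer depends heavily on how long the polymerase has been present. Silent chromatin resists it well initially and then lets transcription through, so constant induction could understate protection by well over tenfold.

I therefore need to control when exposure begins. My plates will contain no galactose, and I will raise triplicate cultures in 2% raffinose, avoiding the lag that glucose causes. Once they reach OD600 0.7, I will set aside uninduced cells and supply 2% galactose. Pellets for RNA and protein will follow at half an hour and at one, two, four and eight hours.

After random-primed RT-qPCR, I will normalize the reporter to a control transcript and take the sir4∆ to SIR+ ratio at each time. An immunoblot will check for equal induction, and cells without polymerase will define background.

Two hours is my provisional choice, though that guidance rests on one locus and one expression design. My pilot must show strong sir4∆ transcription while SIR+ is still nearly quiet. Whatever time I choose gets reported with the number.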